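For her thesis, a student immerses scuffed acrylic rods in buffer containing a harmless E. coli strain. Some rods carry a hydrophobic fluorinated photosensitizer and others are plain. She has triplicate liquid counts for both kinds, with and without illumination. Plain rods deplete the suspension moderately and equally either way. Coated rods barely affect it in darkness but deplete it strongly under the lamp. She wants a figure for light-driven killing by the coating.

Question 1: Should she deduct the plain-rod loss?

Answer: No. Her coating has nearly abolished that loss, probably by reducing adhesion. Deducting it would understate killing.

Question 2: What should she calculate?

Answer: With L = log10(initial/final), she needs [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)]. Here that leaves essentially the whole illuminated reduction.

Question 3: Will every hydrophobic coating lower the background?

Answer: The evidence is too limited to say. She should measure the dark loss for each new coating or organism.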